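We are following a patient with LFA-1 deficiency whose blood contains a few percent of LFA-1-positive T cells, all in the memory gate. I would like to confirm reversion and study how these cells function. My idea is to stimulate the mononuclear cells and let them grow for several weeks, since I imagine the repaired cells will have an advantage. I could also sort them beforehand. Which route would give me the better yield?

I would not rely on either route. These memory revertants can fail to proliferate with CD3/CD28 or phytohemagglutinin, and sorting is unlikely to change that. Deficient cells expand normally, so expect a bulk line with almost no positives. If revertants start at 3% and stay put while the others grow 100-fold, they end near 0.03%.

Spend your sample on uncultured cells. Measure the positives within naive and memory subsets, including CD4, CD8 and γδ markers. Sort both fractions and sequence them directly, looking for exact repair or a compensatory change. Use the remaining positives in assays that need few cells.

Experience is limited to a handful of patients, so test yours before attempting a positive line. Use a division dye and absolute counts, comparing positive and negative cells in matching memory subsets with a healthy control.

Grow a separate aliquot for deficient material and restain it thoroughly. Its being negative will not rule out reversion in the patient. If you need large numbers of positive cells, correct the mutation in that line.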